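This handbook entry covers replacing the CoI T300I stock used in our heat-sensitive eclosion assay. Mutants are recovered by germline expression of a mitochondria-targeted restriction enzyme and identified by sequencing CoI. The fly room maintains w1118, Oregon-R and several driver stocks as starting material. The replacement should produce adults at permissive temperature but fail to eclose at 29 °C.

Sequencing only CoI overlooks CoIII residue 109. T300I is heat-lethal with leucine there, whereas proline, found in most stocks including tested w1118, rescues it.

1. Compare each culture's complete mtDNA coding sequence with the original mutant's, because either variant looks healthy alone.
2. Select the closest donor homoplasmic for leucine 109, because a proline donor yields mutants that eclose.
3. Use females of that lineage in every cross, because males cannot supply mtDNA.
4. Verify homoplasmy at both positions and test a few vials at 29 °C before release, because T300I alone does not predict lethality.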